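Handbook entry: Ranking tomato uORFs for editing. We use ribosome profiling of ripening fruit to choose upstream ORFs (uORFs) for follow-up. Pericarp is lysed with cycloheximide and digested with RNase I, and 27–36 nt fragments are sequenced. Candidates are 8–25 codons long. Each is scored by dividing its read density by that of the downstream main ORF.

These reads arise because ribosomes shield RNA from digestion: about 28–36 nt with an occupied A-site, and 21–25 nt with an apparently vacant one. Short footprints persist despite cycloheximide and can be enriched near starts. One lab's evidence adds stops and leaders. Discarding them probably lowers uORF scores, though perhaps only slightly.

1. Collect 20–38 nt from monosomes, because both classes must be sequenced to measure the loss.
2. Plot read ends around stops to define the classes. They should share 5′ ends, with 3′ ends 8–12 nt apart.
3. Confirm short-read periodicity, then normalize each class separately, so that enrichment shows even in a minor class.
4. Calculate short, long and combined per-codon densities for both ORFs, because candidates may be affected unequally.
5. Digest gently enough to retain disomes and analyze their 50–75 nt fragments separately, since ribosomes can queue at uORF stops.

Results from other labs are mixed, and the uORF bias has not been tested directly. Check whether combined counts change your fruit rankings before choosing targets.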